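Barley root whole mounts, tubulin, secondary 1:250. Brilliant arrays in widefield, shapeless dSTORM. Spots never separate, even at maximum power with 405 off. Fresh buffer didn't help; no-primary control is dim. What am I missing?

Most likely you have too much dye in the beam, and need far less secondary. Brilliant arrays throughout a whole root mean that, even with most fluorophores dark, enough remain on in and around the focal plane to overlap. Your dim control argues against autofluorescence or secondary sticking, but says nothing about specific signal from other cell layers.

From a 2 mg/ml stock, 1:250 is 8 µg/ml, and whole roots can need a hundredfold less. Hold the primary near 1 µg/ml and try the secondary at 0.4, 0.1 and 0.04 µg/ml (1:5,000, 1:20,000 and 1:50,000) for three hours at 37°C. Such low doses don't work everywhere, so check them in barley against 1:1,000, and choose the one with separate blinks and continuous filaments, however dim it looks in widefield. If microtubules turn dotty, step back up, or go back to 1:250 total but mix one part labelled secondary with nine or more parts unlabelled, and take more frames. Image the outermost cortex of epidermal cells touching the coverslip, with inclined illumination and a narrowed field stop. Allow 30 to 60 seconds at full power before recording, then use 10 to 20 ms frames.

The quickest test needs only your present stain. Squash a root tip to free single cells and image those. If they blink cleanly, out-of-focus dye is the main problem, and squashes or 5 to 10 µm cryosections are an alternative to dilution, though they can break microtubules. If they flicker but stay crowded, reduce the labelling.

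If even isolated microtubules glow steadily or just fade, suspect the switching conditions. Check that the dye is Alexa Fluor 647 or Cy5, since many excellent confocal dyes blink badly. The buffer should contain 50 to 100 mM MEA and an oxygen scavenger at about pH 8, with no antifade carried over. Soak roots in it for 15 minutes, then replace it and seal. Maximum power may also be too little, as you want a few kW/cm² at the sample. A coverslip of tubulin-stained cultured cells in the same buffer will show whether the setup can do it, and concentrating the beam helps if it can't.

Judge each change on raw frames, looking for separate flashes, before spending time on reconstructions. If you need intact roots and the background won't yield, Airyscan or STED would make good use of the bright staining you already have.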